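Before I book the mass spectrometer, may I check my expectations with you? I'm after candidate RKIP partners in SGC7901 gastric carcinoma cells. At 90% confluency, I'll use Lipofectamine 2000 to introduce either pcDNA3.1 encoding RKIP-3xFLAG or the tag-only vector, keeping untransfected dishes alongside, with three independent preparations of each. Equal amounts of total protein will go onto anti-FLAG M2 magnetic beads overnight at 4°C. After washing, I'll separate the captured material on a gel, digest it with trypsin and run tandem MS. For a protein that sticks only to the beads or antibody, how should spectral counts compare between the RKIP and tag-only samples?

Think of what such a protein experiences. It is released from a cell, spends the night among the same amount of lysate and beads in either tube, and goes through the same washes. Its recovery depends mainly on its abundance and the available surface. Both sets of cells have also met Lipofectamine and plasmid, so transfection stress is shared. RKIP signalling could shift a few proteins' abundance, but is unlikely to change most background proteins severalfold.

The tag could alter how much RKIP accumulates, but your protein doesn't need the bait to be captured. Bait level would matter only if RKIP occupied enough antibody to displace it, or supplied enough peptides to crowd it out during MS sampling. Competition could lower counts for proteins recognising the FLAG-binding site itself, but it requires substantial occupancy and should barely affect binding elsewhere on the antibody or beads.

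You should therefore expect about equal spectral counts in the RKIP and tag-only samples, a ratio near 1:1, with similar counts from the untransfected dishes. Low counts will scatter, so two spectra against none means little. Your candidates are the proteins consistently enriched with RKIP across the three preparations, and RKIP itself should be strongly enriched.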